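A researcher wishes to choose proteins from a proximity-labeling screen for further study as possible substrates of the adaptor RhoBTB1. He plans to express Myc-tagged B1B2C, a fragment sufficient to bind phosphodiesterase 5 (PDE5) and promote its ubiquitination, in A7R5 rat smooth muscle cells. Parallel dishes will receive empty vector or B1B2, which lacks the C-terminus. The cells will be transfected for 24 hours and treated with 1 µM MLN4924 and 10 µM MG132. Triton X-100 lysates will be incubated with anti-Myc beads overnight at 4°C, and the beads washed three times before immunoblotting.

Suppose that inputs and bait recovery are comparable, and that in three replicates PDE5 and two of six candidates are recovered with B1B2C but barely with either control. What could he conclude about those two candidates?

He could conclude that both candidates associate with B1B2C in a way that depends on its C-terminus, as PDE5 does, and should be prioritised as possible substrates.

The empty-vector control argues against binding to the beads, and B1B2 argues against binding to the tag or shared domains. Comparable inputs and bait recovery exclude unequal protein amounts, while PDE5 confirms that the assay detects a known substrate. The association could be bridged by another protein, but that does not undermine a shortlist, particularly as proximity labeling already places the candidates near the bait in cells. Establishing them as substrates is the next step, by testing for RhoBTB1-dependent ubiquitination and turnover.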